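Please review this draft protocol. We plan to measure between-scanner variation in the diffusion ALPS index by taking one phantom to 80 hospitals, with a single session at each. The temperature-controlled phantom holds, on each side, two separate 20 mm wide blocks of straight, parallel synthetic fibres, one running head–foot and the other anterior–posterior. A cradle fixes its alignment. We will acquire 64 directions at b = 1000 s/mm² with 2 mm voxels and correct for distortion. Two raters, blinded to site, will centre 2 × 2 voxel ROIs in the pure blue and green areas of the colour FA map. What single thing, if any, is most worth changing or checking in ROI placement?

Your ROIs will register left–right diffusivity in the two blocks, divided by anterior–posterior diffusivity in the head–foot fibres and head–foot diffusivity in the anterior–posterior fibres. All of these are perpendicular to the fibres, so the index should be near one if the packing is symmetric. What matters for placement is whether something other than the scanner could shift that ratio between sites.

A voxel can look pure blue or green while containing a second fibre population, because hue shows only the principal direction. In a brain, left–right crossing fibres could raise the index unnoticed in this way. Your blocks are separate and contain only straight, parallel fibres, so there is no such population to include.

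Surrounding fluid could also enter a voxel without changing its hue. However, a 4 mm ROI centred in a 20 mm block leaves 8 mm, or four voxels, on either side. Even a one-voxel placement error leaves ample clearance from partial volume and the strongest edge ringing, and you are correcting distortion.

Tilted fibres would leak axial diffusivity into the perpendicular measurements while still looking nearly the same colour. That leakage scales with the squared sine of the angle, about 0.1% of the axial–radial difference at two degrees, and your cradle fixes the alignment. Temperature is controlled and would largely cancel in the ratio anyway.

Finally, four voxels make a small sample, and raters might choose slightly different ones. Within a uniform block those positions are nearly equivalent, 64 directions give a well-determined tensor, and your two blinded raters will show how much placement contributes. One session per hospital means that scan-to-scan noise is included in the between-scanner spread, but moving the ROIs would not alter that.

I see little risk that ROI placement will masquerade as scanner variation in this phantom, so go ahead with it as drafted.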